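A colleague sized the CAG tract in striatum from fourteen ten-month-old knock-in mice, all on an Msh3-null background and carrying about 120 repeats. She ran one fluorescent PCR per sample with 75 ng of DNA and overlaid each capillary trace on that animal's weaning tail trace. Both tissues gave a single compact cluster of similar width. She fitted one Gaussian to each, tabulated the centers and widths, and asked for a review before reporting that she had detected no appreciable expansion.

The analysis is suitable as it stands. Long repeats from older striatum do deserve a second look, because that tissue usually develops a broad expanded tail. Local peaks within such a tail can change position and height from one PCR to the next, possibly because only a few long molecules seed the product. A table of those peaks would require several independent reactions per mouse and a record of how consistently each appeared.

These animals lack MSH3, which somatic expansion of this repeat depends on, and their traces accordingly have no expanded tail to subdivide. When the templates are nearly all the same length, any subset that amplifies gives much the same cluster. Its teeth are largely stutter, and a standard deviation near two repeats is ordinary at this allele size. One Gaussian is the appropriate description, and one reaction per sample is reasonable for her question.

She should complete the routine checks of the size standard and blank, then report the striatum-minus-tail differences in center and width across the mice. No additional PCRs are needed.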